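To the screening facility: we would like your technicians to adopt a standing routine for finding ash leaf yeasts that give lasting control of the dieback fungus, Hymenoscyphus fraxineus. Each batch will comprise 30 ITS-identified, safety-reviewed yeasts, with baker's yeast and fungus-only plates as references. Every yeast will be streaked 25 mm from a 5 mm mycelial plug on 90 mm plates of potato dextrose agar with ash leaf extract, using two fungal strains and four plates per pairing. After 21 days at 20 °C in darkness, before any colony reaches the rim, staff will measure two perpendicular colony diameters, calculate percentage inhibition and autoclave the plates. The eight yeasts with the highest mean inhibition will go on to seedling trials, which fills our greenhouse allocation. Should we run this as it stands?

Your ranking rests on colony diameter, so I'm considering what could make a colony small at day 21. Simple nutrient competition could, but baker's yeast gives you a reasonable reference for that. A peculiarly sensitive isolate could, but you have two strains. The rim won't compress differences, since nothing reaches it. Averaging two diameters dilutes inhibition on the side facing the streak, though with a consistent layout that should mostly shrink the scores without greatly reordering them.

What diameter cannot show is the state of the hyphae. It records how far they travelled, so a margin that has been killed can give the same number as one that has merely paused and will grow as soon as the yeast's influence lifts. On a closed plate, a well-fed streak keeps up that influence for three weeks. On a leaf, rain, drying and scarce nutrients are likely to interrupt it. Since you want lasting control, there is a real risk that reversible inhibitors would displace yeasts with a more durable effect.

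Could the seedling trials sort this out? They could only among the eight you send, and those fill the greenhouse, so a better candidate ranked ninth is lost. Autoclaving straight after measurement also destroys the material that could cheaply tell them apart. Reversible inhibitors may still work if they persist on leaves, so I would use recovery to set priority without excluding them outright.

I'm fairly confident the routine needs an added step, although I can't say how much it will change your shortlist. Before autoclaving, have staff transfer a plug from each inhibited colony's facing margin, avoiding the streak, to fresh yeast-free medium, alongside plugs from fungus-only plates. Score regrowth over another 21 days, then choose the eight by favouring yeasts after which both strains recover poorly or not at all, filling any remaining places by percentage inhibition.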